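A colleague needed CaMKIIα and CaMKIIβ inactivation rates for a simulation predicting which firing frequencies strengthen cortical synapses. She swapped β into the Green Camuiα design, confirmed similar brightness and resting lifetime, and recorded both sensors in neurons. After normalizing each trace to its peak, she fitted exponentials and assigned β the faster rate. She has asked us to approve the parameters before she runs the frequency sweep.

Hold the sweep until both sensors are shown to form holoenzymes. Double tagging spares α but appears to leave much of β in smaller species. Since adjacent subunits phosphorylate one another to sustain activity, the simulation could inherit an artificially fast decay and weak summation, which normalization cannot repair.

Run lysates on Superose 6 with GFP detection, alongside singly tagged references. If extra late peaks appear, exclude cleavage by gel, redesign the tags, then repeat sizing and recording. The concern rests on lysate evidence, so a real rate difference may survive.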